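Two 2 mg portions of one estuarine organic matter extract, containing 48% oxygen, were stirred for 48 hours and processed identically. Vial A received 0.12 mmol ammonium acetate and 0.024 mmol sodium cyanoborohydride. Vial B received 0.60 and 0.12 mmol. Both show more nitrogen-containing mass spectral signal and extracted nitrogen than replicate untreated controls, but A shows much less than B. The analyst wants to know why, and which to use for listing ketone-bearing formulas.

Start from how the signal arises. Each converted ketone gains one nitrogen, so added nitrogen reflects the ketones present multiplied by the fraction converted. Both portions contain the same ketones, which leaves conversion to explain the difference.

Conversion can fall when both reagents are raised past an optimum, making a heavily dosed sample look underdosed. That possibility matters when the weak vial received more reagent, or when there is no comparison.

Here each portion contains 2 × 0.48 / 16 = 0.06 mmol oxygen. Dividing gives ammonium/hydride equivalents of 2/0.4 for A and 10/2 for B. The weak vial received less, and adding more improved both nitrogen measures. The ordinary reading is therefore right: A had too little reagent.

Use B. Each ketone converted adds 1.0316 Da, so search for one, two or three such increments. Accept a product when its product-to-precursor ratio exceeds the control ratio times a threshold. Raise that threshold until control-versus-control detections are below 1% of treated-versus-control detections. Report an approximate lower bound that includes any aldehydes.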